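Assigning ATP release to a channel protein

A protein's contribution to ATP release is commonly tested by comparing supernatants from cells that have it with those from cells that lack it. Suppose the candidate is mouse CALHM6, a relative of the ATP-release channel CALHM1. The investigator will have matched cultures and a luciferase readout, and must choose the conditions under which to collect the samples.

The natural first choice is brief calcium withdrawal. This triggers CALHM1-dependent release but reveals none for mouse CALHM6, for unsettled reasons. A negative result therefore excludes no role.

In mouse bone marrow-derived macrophages, dependence appears when ATP accumulates for three hours in calcium-containing medium supplemented with poly(I:C) (50 µg/ml), LPS (100 ng/ml) and the breakdown inhibitor ARL 67156 (1 mM). Subtract each genotype's inhibitor-only baseline, then compare wild type with knockout, monitoring lysis by LDH. Start with this design in those macrophages, and pilot it against CALHM6-deficient controls elsewhere.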